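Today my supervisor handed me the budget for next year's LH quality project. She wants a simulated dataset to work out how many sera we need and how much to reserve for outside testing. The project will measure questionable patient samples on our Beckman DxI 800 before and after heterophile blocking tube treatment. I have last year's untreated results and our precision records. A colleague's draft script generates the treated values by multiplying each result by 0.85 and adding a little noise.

That multiplier would have me budgeting for the wrong experiment. On this LH assay, the tubes can cause sporadic false increases, so my simulation needs a long upper tail.

I'll use treated = untreated × R. Most ratios R will sit near 1, a minority will be spread on a log scale from 2 to 40, weighted toward the lower end, and large falls will be rare. I'll try minority shares of 10%, 25%, and 40%. These are planning assumptions, because the evidence is narrow and a local pilot must check them. Simulated Roche ratios will stay near 1.

Sample size should follow the precision needed for the fraction that doubles: n = 1.96² × p(1 − p)/d². Taking p = 0.25 and a margin d = 0.10 gives 73 sera.

The crucial expense is sending both aliquots out for Roche testing, which means 146 measurements, plus several interference-free controls and replicates. That lets us distinguish a Beckman-only rise, which we must never call corrected LH, from a fall into agreement after allowing for platform bias.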